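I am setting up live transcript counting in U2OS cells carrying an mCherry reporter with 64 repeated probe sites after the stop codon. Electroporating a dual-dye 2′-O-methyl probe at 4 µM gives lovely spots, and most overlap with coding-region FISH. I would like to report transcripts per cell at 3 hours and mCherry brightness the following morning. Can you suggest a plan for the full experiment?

First, test whether loading changes reporter expression. These beacons can raise their target's mRNA and protein at roughly 1.6 µM and above, depending on the line. Your FISH overlap cannot exclude this, because both labels see the same, possibly enlarged, RNA pool.

1. Electroporate a series from 0.05 to 5 µM, including a sample without probe. Compare mRNA by quantitative RT-PCR and mCherry by flow cytometry at 24 hours and at both planned readouts.

2. Fix parallel samples at 5 hours for FISH. Find spots independently in each channel in three dimensions, then calculate matched/FISH spots and matched/beacon spots. Only the first exposes missed transcripts.

3. Locate the detection plateau, using two-color FISH on the same transcript as your practical ceiling. Expect that ceiling to be around three quarters.

4. Adopt the lowest plateau dose with unchanged expression. Try 0.4-0.8 µM first, although that range rests on little evidence and may shift with 64 sites.

Keep your 3-hour count, and regard existing 4 µM measurements as potentially inflated.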